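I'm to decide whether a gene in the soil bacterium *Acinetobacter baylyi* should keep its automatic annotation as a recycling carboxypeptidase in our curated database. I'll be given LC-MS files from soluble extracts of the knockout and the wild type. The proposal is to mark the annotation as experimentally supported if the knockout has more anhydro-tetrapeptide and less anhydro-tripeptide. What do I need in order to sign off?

First I must search both strains' spectra for UDP-MurNAc-tetrapeptide, with UDP-MurNAc-pentapeptide proving that I can detect precursors. The proposed criterion is too loose, because *A. baumannii* meets it when the transpeptidase LdtAb is lost. There, the tetrapeptide precursor builds up without the carboxypeptidase ElsL, but not without LdtAb alone. I can't assume *A. baylyi* matches its relative, so I'll want confirmation either way. If the precursor accumulates, I'll request an import block and a purified-enzyme assay. If the fragments shift without it, I'll ask for a wall profile and leave the annotation as predicted.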